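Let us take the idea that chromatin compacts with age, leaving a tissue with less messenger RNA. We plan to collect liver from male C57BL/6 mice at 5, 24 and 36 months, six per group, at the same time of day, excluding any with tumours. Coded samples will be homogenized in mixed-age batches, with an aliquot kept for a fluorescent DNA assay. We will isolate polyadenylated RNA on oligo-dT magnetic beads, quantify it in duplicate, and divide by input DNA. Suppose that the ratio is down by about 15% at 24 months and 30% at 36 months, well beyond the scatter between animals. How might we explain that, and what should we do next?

I notice that the DNA is measured in the homogenate, whereas the RNA must survive purification, so RNA losses do not cancel in the ratio. Mixed-age batches balance handling, but not properties of old tissue, such as extra lipid, collagen or shorter poly(A) tails. Could recovery really be 30% worse? With complete denaturing lysis and excess beads, I doubt it. Liver lyses readily, and oligo-dT needs only roughly 20 to 30 adenosines, so modest shortening should cost little. A contribution of several percent seems more plausible, and is easily checked.

I also wonder whether a microgram of DNA represents the same cells at each age. Polyploidy alone should matter little, because hepatocyte size and RNA content scale approximately with genome number. Infiltrating leukocytes matter more, since they add DNA but little RNA, and excluding tumours does not exclude them. To explain everything, they would have to add about 18% to total DNA at 24 months and 43% at 36. That would be conspicuous infiltration, so I would expect a partial contribution, particularly in the oldest mice.

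My likeliest reading is therefore a real fall in polyadenylated RNA per unit DNA. Reduced transcription from compacted chromatin could explain it, but so could weaker growth signalling, faster RNA decay or, in part, altered cell composition. The ratio cannot choose among these.

Next I would add a polyadenylated spike at lysis, check RNA integrity and assay the unbound fraction for endogenous transcripts, since a spike cannot reveal tail-dependent losses. I would count cell types in sections, then measure nascent transcription per DNA and calibrated nuclease accessibility in ploidy-sorted hepatocyte nuclei. If both fall with age, compaction gains support. If transcription holds steady, I would turn to decay and cell composition.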